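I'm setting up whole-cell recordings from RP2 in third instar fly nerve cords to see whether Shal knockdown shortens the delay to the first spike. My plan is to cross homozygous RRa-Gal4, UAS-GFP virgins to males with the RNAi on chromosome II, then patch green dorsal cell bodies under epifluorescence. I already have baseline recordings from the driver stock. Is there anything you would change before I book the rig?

Recordings like these come from whichever cells glow, and with RRa-Gal4 that depends on how many driver-GFP chromosomes the larva inherits. Late larvae with two show aCC and RP2, whereas those with one show essentially just aCC. You could end up comparing RP2 in your stock with aCC in the knockdown.

Supply the driver from both parents. Writing D for that chromosome, use double balancers to establish RNAi/RNAi; D/D, cross it to D/D, and record from RNAi/+; D/D larvae. If a balancer remains, choose one you can see in larvae. Your controls must also be D/D.

This pattern has not held in every lab, so first stain a few animals, reared as for recording, for GFP and HRP. Look for RP2 behind aCC and for green terminals on muscles 2, 9 and 10. Verify Shal knockdown in RP2 itself, and put dye in the pipette to confirm each recorded cell. Don't substitute a warmer incubator for the second copy unless you have tested that it works.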